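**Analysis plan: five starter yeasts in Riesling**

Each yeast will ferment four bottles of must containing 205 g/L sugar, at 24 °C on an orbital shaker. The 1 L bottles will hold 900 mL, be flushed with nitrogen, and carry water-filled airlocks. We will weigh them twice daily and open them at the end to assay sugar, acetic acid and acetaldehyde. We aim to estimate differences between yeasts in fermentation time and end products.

We will confirm dryness and compare yeasts by standard ANOVA, keeping the agitation.

Agitation matters in needle-vented 10 mL vials, probably through oxygen entry. Those replicate best with an unshaken 5 mL. Shaking typically decreases acetic acid at that fill, yet at 3 mL it lifts acetic acid and acetaldehyde well past wine values, despite mean CO2 curves matching larger shaken vessels.

Our flushed, airlocked bottles exclude air, so no adjustment is needed. Because reports on agitation conflict, the analyst should still check replicate spread for each yeast.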